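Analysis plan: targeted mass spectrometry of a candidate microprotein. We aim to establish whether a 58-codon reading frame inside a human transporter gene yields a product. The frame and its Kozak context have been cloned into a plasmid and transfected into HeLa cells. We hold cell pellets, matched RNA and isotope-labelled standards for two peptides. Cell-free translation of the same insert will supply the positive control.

Before interpreting any negative, we will add constructs carrying the transcript's entire native leader, with upstream AUGs intact or mutated, and compare peptide abundance relative to construct mRNA. Ribosomes can bypass a start supplied with only its Kozak context, and native upstream sequence can help enough to outweigh its AUGs. All comparisons will use plasmid-transfected cells, because the benefit can shrink with transfected mRNA and reverse in extracts. The cell-free control therefore validates peptide detection only. Evidence for this effect is narrow, so these constructs will test whether it applies here.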